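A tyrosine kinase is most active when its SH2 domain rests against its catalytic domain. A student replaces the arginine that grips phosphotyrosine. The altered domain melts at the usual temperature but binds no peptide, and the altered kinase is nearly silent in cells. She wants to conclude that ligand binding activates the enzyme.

**What else could silence it?** The substitution could distort the SH2 surface that activates the catalytic domain. A normal melt cannot exclude such local changes.

**How should she check?** She should overlay ¹H-¹⁵N HSQC spectra of wild-type and mutant domains, identically prepared without ligand, and locate moved or missing peaks on the active structure.

**What may she conclude?** If only pocket residues change, her interpretation gains support. If interface residues change too, damage is possible though unproven, and she can claim only that activity requires an intact pocket.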